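An immunologist would naturally assume that overnight stimulation gives two T cell receptors ample time to show their differences. But the activation marker being measured climbs towards a ceiling, and the weaker receptor catches up. A gap that is plain at four hours can be gone by morning.

Stem cell biologists meet something similar when screening for genes that drive differentiation. Potent genes act within a day, but their cells then divide slowly and die more often, so a late harvest loses strong hits. In both fields, what happens during the wait erases what happened first.

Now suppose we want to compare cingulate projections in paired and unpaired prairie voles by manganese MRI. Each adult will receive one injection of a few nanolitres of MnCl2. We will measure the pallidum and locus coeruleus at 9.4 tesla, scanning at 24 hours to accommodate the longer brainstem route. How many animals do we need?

Notice that we have one trigger and one distant reading. The injection is our stimulus, and regional brightness is our marker. Here the signal can actually drain away, more like the vanishing stem cells than the saturated marker. We might size the experiment on a remnant and conclude that pairing changes little.

In mice, distance is a poor guide to timing. The locus coeruleus enhances by six hours and declines by 24, probably because the source empties, while the nearer pallidum and nigra keep gaining, possibly through relays. In voles that is only a suspicion. So pilot scans before injection and at 30 minutes, 2.5, 6 and 24 hours. Choose a time for each region, and calculate animal numbers from the variability at that time.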